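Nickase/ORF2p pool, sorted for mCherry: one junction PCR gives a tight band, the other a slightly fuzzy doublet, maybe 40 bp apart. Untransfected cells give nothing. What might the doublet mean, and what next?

Most likely your pool contains two versions of that junction, one precise and one with about 40 bp gained or lost. The blank untransfected control suggests both bands depend on the editing, and the fuzziness suggests a family of similar products. Sorting wouldn't remove these, since mCherry can tolerate an untidy junction.

First see which band matches the predicted size. If it's the lower one, the upper probably carries extra sequence. At the end where reverse transcription starts, usually the less accurate one, I'd suspect priming on the template's poly(A) tail. ORF2p favors poly(A) and tolerates mismatched primers, so it can apparently start there and copy everything between the tail and the primer binding site, often leaving an A/T run or a duplicated site. At the other end, think of read-through into template sequence beyond the homology. If the upper band is the right size, the lower is probably a small truncation or a deletion at the nick. The other possibility is a heteroduplex, which runs slowly and can exaggerate a small indel.

I'd send the whole cleaned PCR for amplicon sequencing, along with the tight junction, since a single band can hide small indels. Use MiSeq if the reads will span it and nanopore otherwise, and compare individual reads, rather than the consensus, with your entire RNA template. Direct Sanger will probably turn unreadable at the junction, but cloning the product and sequencing a dozen colonies works. Meanwhile, dilute the product tenfold into fresh mix, run three more cycles, and resolve it on 3% agarose. A heteroduplex band should fade. Include cells given template and nickase without active ORF2p, if you have them, to exclude a PCR artifact from leftover template.

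Let the sequence choose the fix. For tail-derived insertions, try lengthening a short first-strand binding site to about 30 nt, as going much longer can cost efficiency. The benefit may vary by locus, so recheck both junctions. For read-through, remove unnecessary template sequence beyond the homology. For deletions or other duplications, try another guide on that side with a matching binding site.

If you just need a correct line, sort single cells now, screen 24 to 48 clones at both junctions, and sequence the full insert in the best few. Don't estimate the odds from band brightness, because PCR favors shorter products.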